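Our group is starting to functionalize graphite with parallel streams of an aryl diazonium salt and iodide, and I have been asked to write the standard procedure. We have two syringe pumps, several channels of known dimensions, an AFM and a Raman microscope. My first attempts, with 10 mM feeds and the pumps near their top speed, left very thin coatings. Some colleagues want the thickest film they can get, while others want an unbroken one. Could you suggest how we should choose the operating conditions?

Build the procedure around two decisions: choose the flow that keeps the most radicals at the surface, then set thickness with the timer.

Slowing from top speed should help initially. However, the reaction also releases iodine, which captures aryl radicals with k near 10¹⁰ M⁻¹ s⁻¹. When that loss dominates, their concentration is about their production rate divided by k[I₂]. Go too slowly and you can be back at a monolayer.

First, work out a starting flow for each channel. Volume divided by total flow should be about 0.2 seconds. With equal feeds, each pump's setting in µL/min is then 150 times the volume in µL.

Second, run that setting, a third of it and triple it for five minutes apiece. Widen the range if either end wins. Spend most of your effort here, because the peak is poorly established and can shift between channels and concentrations. When samples are short, stick with your best measured setting.

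Third, judge the films by AFM at one fixed location, resolving 1 nm steps and scratching to the substrate wherever holes are lacking. Use Raman D/G only as evidence of bonding, since it misses added layers.

Fourth, take readings from inlet to outlet. If thickness climbs and then drops, suspect scavenging and avoid going slower. Keep your lateral position constant, because the iodide side will be thinner.

Fifth, prolong the run at the winning flow. This feeds in more radicals at the same steady composition. Reaching around 2 nm should take minutes, while another nanometer may take hours.

Sixth, give colleagues who need unbroken films a separate recipe, starting with an hour at roughly one second of residence.

Finally, if you simulate the cell, include radical generation, grafting, iodine formation, trapping and no-slip walls. Use near-surface concentrations, fit the constants for grafting and iodine formation to your profiles, and predict a flow you did not fit. That check matters because iodine's role is still an inference.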